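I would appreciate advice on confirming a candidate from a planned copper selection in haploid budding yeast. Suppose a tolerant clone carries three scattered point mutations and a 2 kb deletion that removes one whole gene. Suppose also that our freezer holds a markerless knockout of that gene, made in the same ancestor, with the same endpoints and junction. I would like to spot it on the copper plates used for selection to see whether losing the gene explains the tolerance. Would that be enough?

Use the knockout you already have. A deletion can be a poor substitute when selection has produced a different kind of allele. For example, start-loss and missense alleles of PMR1 make haploid S288c resistant on high-NaCl plates, whereas deleting the gene makes it sensitive. In your case, the endpoints, junction and ancestor are the same, and there is no marker. Your knockout is the evolved allele, already separated from the three point mutations.

Bring the ancestor, knockout and evolved clone to equal density, and spot tenfold dilutions side by side on plates without added copper and on your selection plates. Use a few independent cultures of each.

If the knockout gives only part of the tolerance, or none, look at the point mutations next. You could do that by backcrossing the evolved clone and seeing which variants follow tolerance among the spores. If the knockout grows as well on copper as the evolved clone, report that the 2 kb deletion is sufficient, and build no further strains.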